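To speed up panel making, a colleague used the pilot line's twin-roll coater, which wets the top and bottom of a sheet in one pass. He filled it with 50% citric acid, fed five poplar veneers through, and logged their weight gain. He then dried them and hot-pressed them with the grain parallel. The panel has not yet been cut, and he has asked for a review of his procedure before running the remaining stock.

Most people would start by adjusting the rolls for equal coverage above and below. However even the coverage, that puts two treated faces in every joint, an arrangement prone to severe delamination when citric acid is the entire binder. Bonding relies on esterifying the wood itself, and additional solution does not guarantee a stronger joint.

He should feed only one roll and keep the other clean and dry, or use a hand roller. Four veneers should each gain 134 g/m² of solution on a single marked side, while the fifth bypasses the machine. After six hours of drying at 60 °C, every marked side must meet bare wood, with the uncoated veneer on top. The 180 °C cycle should run at 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes).

The evidence is qualitative, and the doubled dose may be to blame as much as its location. He should section both old and new panels, inspect the joints, and require 1 N/mm² in dry shear before committing more stock.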